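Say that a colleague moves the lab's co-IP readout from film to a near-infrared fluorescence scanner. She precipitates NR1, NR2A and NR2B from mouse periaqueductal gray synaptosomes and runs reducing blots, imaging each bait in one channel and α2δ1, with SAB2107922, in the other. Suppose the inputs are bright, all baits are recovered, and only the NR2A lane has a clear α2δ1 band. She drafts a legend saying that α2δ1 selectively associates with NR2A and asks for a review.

The legend goes beyond what this blot can show. SAB2107922 targets internal residues 527–576, and in these precipitates it largely misses the α2δ1 accompanying NR1 and NR2B. Antibodies to the α2 N terminus or the δ1 chain reveal the protein with all three subunits. A scanner, like film, reports where the primary antibody has bound, so changing instruments does not validate the empty lanes. Her bait channel shows that the precipitations worked, and her inputs show that α2δ1 is detectable in the extract. Neither shows that she can detect it in each eluate.

She should run all three eluates beside control IgG and probe with Sigma C5105, against α2 residues 1–15, reading the band near 150 kDa. Probing the lower part of the membrane with HPA008621 offers confirmation, as reduction releases the much smaller δ1 chain.

She can keep the scanner and the two-channel layout. She should replace the α2δ1 panel with the N-terminal blot and rewrite the legend to name every subunit whose signal stands above IgG.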